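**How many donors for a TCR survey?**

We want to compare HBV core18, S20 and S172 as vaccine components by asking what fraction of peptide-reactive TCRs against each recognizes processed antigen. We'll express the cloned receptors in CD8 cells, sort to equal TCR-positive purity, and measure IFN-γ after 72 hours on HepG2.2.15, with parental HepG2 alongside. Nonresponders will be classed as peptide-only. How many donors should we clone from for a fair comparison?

**Best answer**

Uneven transduction would be most people's first objection, and your sort takes care of it.

Before counting donors, notice that every classification comes from the same target. A cell that makes a protein need not display all its epitopes well, so a sound receptor may never meet enough ligand to fire. More donors would only make that bias look more convincing.

HepG2.2.15 stimulates core18 and S20 T cells strongly, but can leave S172 TCRs silent even though they recognize S-transfected, HLA-A2-positive HeLa. You could therefore underestimate the S172 fraction and abandon a usable vaccine component. Low envelope expression combined with modest avidity may be responsible, and cell background may contribute. The evidence is narrow and the cause unsettled.

Don't class a TCR as peptide-only because one antigen-positive line fails to activate it. Build in targets that differ in both antigen level and background: HepG2.2.15, high-envelope HepG2-SML, and HLA-A2 HeLa transfected with full-length, epitope-matched antigen. Include antigen-negative counterparts of both backgrounds. Titrate TCR-positive effectors from 1:1 to 1:50, and measure viability too, since killing can come with weak IFN-γ.

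Accept a target for an epitope once any TCR against that epitope responds to it antigen-specifically, and count failures only on accepted targets. Pilot this panel with a few donors, then calculate your sample size from the variation among them.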